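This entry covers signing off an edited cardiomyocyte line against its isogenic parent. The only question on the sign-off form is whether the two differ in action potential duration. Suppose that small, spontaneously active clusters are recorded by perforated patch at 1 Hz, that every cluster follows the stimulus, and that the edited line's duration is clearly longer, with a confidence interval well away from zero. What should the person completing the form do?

Accept the paced comparison and record that the lines differ. Complete the form as follows.

1. Confirm what is being claimed. Spontaneous beats need full analysis before two lines are called alike, because pacing small immature clusters can conceal a duration difference. Here the paced recordings already separate the lines, so pacing has not hidden the answer to the only question asked.

2. Enter the fraction captured for each line. Slower-repolarising clusters can fail to follow fast stimulation, from about 2 Hz, and their loss biases the remaining sample. With every cluster following at 1 Hz, no such selection has occurred.

3. Document the stimulus. The standard setting is a 3 ms pulse at 1.2–1.3 times threshold, continued until action potential duration settles. Use the settled part of each trace, since the first beats after a rate change still reflect the previous rhythm.

4. Average at least ten consecutive beats per cluster, measuring duration at 90% repolarisation. This limits the influence of beat-to-beat variation. Enter one value per cluster, because successive beats are not independent samples.

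5. Report the difference with its confidence interval and the prespecified test. If the analysis plan named both spontaneous and paced endpoints, keep its correction for two tests and report both, since the rules should not change once a result is in view.

6. Leave the durations uncorrected for rate. Slower beating usually lengthens the action potential, but both lines share the same cycle length here, so rate cannot account for the gap.

7. Word the conclusion to match the measurement, stating that the edited line has a longer action potential than its parent at 1 Hz. An extra round of unpaced recordings would not be needed to support that statement, so sign off the line as different.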